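A control that nudges the result in the same direction as a treatment makes that treatment look feeble. Cells infected with Chlamydia, for example, accumulate chemical marks on their DNA-packaging proteins. Simply changing their medium to add a drug suppresses some marks, possibly by resupplying the enzymes that erase them, so the drug has a smaller signal to act on.

The enzyme EZH2 deposits such marks. Its variants are often judged against cells given no enzyme, where a relative may be filling in. Too much background is then subtracted, and weak variants seem dead. Neither comparator is as idle as it looks.

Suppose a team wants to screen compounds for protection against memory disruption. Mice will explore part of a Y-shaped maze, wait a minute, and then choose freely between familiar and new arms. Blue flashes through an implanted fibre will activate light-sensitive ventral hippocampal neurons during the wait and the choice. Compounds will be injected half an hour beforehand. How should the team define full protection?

The natural benchmark, mice given identical flashes without the light-sensitive protein, is itself treated, and any impairment it suffers narrows the scale. The flashes resemble the medium change, and those mice the misleading enzyme-free baseline. Even a perfect compound could only restore their depressed score, and might be discarded. Unlike the enzyme assay, this could not be repaired by recalculation.

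Limited evidence shows that light during the wait and test can reduce such controls to chance, 50%, probably through distraction. Light during the initial exploration spares them, so a 65% benchmark from that schedule will not transfer. The team should first run tethered control mice under both schedules and without light. If the intended schedule leaves preference clearly above chance, its mean defines full protection. If not, the screen needs another task, such as rewarded T-maze alternation.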